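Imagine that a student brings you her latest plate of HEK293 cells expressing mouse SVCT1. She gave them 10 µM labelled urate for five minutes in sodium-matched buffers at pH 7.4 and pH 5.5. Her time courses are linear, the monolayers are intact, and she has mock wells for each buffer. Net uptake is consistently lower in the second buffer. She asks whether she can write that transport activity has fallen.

Tell her to report the decrease. For each well, she should divide cellular counts by protein and time, then by counts per microlitre of medium. She subtracts the corresponding mock clearance, divides the pH 5.5 result by the pH 7.4 result, and gives that ratio with a confidence interval.

Now, when would you challenge the expectation that leaving neutrality costs activity? You would challenge it if someone wanted pH 10 to dissolve millimolar urate and was marking down the expected uptake for dianion formation and cell stress. Over five minutes, SVCT1 moves urate about as well there as at pH 7.4. After confirming that with tracer, you can use the alkaline buffer for saturation kinetics.

But look at her second buffer. It is at pH 5.5, and acid really does reduce SVCT1 activity. Tolerance on the alkaline side gives us no reason to doubt a loss on the acidic side. She has also measured the decline directly, with sodium, background and cell integrity accounted for. Her straightforward reading is right.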